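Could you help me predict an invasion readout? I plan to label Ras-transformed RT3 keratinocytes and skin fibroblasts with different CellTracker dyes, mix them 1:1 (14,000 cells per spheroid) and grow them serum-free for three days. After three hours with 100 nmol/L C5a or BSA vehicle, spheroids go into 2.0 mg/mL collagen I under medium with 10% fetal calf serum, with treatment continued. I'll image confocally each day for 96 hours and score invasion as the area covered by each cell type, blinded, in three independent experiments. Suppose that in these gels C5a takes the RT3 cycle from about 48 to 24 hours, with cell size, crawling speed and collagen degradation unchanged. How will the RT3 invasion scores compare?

Consider what an RT3 cell experiences. After three crowded, serum-free days and a short C5a exposure, it meets collagen and serum and begins both crawling and dividing. With C5a it crawls and cuts matrix no faster, but it divides about four times in 96 hours instead of twice. Each daughter grows to normal size and occupies its own space, which your area score counts however the cell got there.

That contribution is large. Starting from a nominal 7,000 RT3 cells, you would reach roughly 112,000 with C5a and 28,000 with vehicle. Four times the cells gives about 2.5 times the projected area for a compact ball, and up to four times for dispersed cells. A lag after starvation or arrest in the core would shrink the gap, but the cells would have to stop cycling almost entirely to erase it.

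Each division also halves the cell's CellTracker, leaving treated cells about a quarter as bright as controls by day four. If they fall below your segmentation threshold, their area will be underestimated. That could blunt the late difference, although it is unlikely to hide the earlier one if labelling is bright. Check the outlines against transmitted light or a final keratin stain.

Expect higher RT3 invasion scores with C5a, roughly 1.3-fold at 24 hours, 1.6-fold at 48 hours and 2.5-fold at 96 hours for compact growth, even though no individual cell is more invasive. The extra area would come from proliferation, and blinding will not remove it. To test invasion itself, repeat both arms with division blocked, for example using a mitomycin C dose that preserves viability and movement, and confirm arrest with EdU. Count nuclei and track individual cells too. Under your assumptions, speeds should match and the area difference should largely disappear when division stops.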